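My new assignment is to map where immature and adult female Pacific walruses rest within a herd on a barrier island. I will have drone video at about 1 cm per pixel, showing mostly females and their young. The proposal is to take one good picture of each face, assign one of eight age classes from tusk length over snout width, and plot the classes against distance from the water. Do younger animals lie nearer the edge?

My map can only be as good as its age labels. With one acceptable picture each, about a third would change on an equally good or better frame. Changes run both ways, but animals first put at 4–5, 6–9 or 10–15 years lean too young, most likely because tusks tilt without anyone noticing. I could end up drawing adults as immatures.

The main job, then, is to follow each animal through many frames and measure the view most perpendicular to its tusks. I need to budget time for that. It also fills out the map, since about half the animals can't be aged from a single overhead frame.

Do I need eight classes? For this question, 0–2, 3–5 and 6+ will serve. I lose juvenile detail, but frames then disagree for only about one animal in twenty. Placements in the outer groups are stable. The middle group is shakier, with something like three in ten moving up to 6+, a figure too rough to use as a correction.

Before allowing any shortcut, I'll take about 40 animals and measure the first acceptable frame twice and an independently selected best frame once, all blind and shuffled. If the frames differ no more than the repeats, one still is enough for animals with an acceptable view. If they differ more but evenly in both directions, I can average several good frames or pool. If the best frames consistently give higher ratios, every animal gets the full search.

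Even ideal views won't settle every age, because ratios at 4–5 and 6–9 overlap by about half. Wherever I have just one still, I'll flag the probable young skew and avoid interpreting a slight excess of 3–5 year olds.

I'll map three age groups from the most perpendicular frames, and compare their distances from the water.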